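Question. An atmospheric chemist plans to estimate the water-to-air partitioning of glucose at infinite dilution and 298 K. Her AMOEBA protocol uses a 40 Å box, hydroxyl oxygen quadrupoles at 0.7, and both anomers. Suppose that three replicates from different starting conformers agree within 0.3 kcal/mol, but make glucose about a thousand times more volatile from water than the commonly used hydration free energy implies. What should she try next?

Model answer. Most people would suggest longer runs, but independent starts agreeing within 0.3 kcal/mol make sampling an unlikely source of a gap worth about 4 kcal/mol.

More telling is that the protocol applies a rule outside the class on which it was established. Such rules build in the peculiarities of their source, producing errors that repetition cannot reveal. Protein engineers encounter this when a cutting-site change that a protease tolerates in a tube nearly stops cleavage in cells, probably because a nearby folded domain already hinders access.

Her counterpart to the tube is the set of small alcohols behind the 0.7 factor. Applied to glucose, it weakens the lone-pair description at five hydroxyls, losing about 1 kcal/mol at each. Water holds the simulated sugar too loosely, and she would overestimate its escape into air.

She should rerun with oxygen quadrupoles at their full gas-phase values, dividing all scaled components by 0.7 and leaving the hydrogens alone. With anomers weighted 36% α and 64% β, she can expect to land within about 1 kcal/mol of −25.5. That reference is itself uncertain, so she should also check for about 11 hydrogen bonds to water. Diffusion in concentrated solution gets worse with this change, so she should use the restored parameters for dilute droplets and validate separately above 0.5 mol/kg.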